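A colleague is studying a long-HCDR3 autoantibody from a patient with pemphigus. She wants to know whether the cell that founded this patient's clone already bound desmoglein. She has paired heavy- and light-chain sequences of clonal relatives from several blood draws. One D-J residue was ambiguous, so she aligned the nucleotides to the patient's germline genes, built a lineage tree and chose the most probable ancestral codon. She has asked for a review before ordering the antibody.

Her approach fits her question. Choosing a junction residue by ancestry becomes a problem when the construct is meant to represent the B cells that a vaccine must prime in many people. Each recipient makes new junctions, so one donor's ancestor may be atypical, and the residue should then come from its frequency in unexposed repertoires.

Here the object of study is the founder of this patient's clone. There was one heavy-chain recombination event, and its descendants are the best evidence of what it produced. Substituting the residue most common in other people could create an antibody that this patient never had. She should proceed in the usual way.

1. Confirm that the sequences belong to one clone, using V and J assignments, junction length, nucleotide similarity and the paired light chains. Remove poor reads and likely chimeras.
2. Check the nucleotide alignment against the patient's own alleles, so that inherited differences are not mistaken for somatic mutations.
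3. Infer the tree from all the blood draws, with a model suited to antibody hypermutation. Treat untemplated junction bases as unknown at the root.
4. Reconstruct both ancestral chains, take the most probable residue at the ambiguous position, and record its support.
5. If another residue has appreciable support, order that version as well. A junction mutation shared by every sampled descendant can be indistinguishable from an original base, so some uncertainty will remain.
6. Express the ancestor and any alternatives, and measure desmoglein binding alongside the mature antibody and an unrelated negative control.

If the plausible ancestors behave alike, her conclusion does not depend on the choice among them. If they differ, she should report that the sequences leave the founder's reactivity unresolved. In either case the claim applies to this lineage, and the order can go ahead without a search of other donors.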